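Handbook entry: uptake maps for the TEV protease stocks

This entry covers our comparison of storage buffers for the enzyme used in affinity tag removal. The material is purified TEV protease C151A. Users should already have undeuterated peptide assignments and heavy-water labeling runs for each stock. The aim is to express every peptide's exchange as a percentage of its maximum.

Maximum values come from protein left for hours in deuterated denaturant. Active proteases can cleave themselves meanwhile, which calls for paired inhibited and uninhibited controls. C151A lacks the catalytic cysteine, so follow the routine procedure.

1. Incubate without inhibitor in 6 M deuterated guanidine and reductant for three hours at 25 °C, to exchange buried amides.
2. Match the samples' deuterium fraction, quench and analysis, so that labeling and losses are comparable.
3. Report each peptide's mass increase as a percentage of its increase in this control, to correct for back-exchange.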